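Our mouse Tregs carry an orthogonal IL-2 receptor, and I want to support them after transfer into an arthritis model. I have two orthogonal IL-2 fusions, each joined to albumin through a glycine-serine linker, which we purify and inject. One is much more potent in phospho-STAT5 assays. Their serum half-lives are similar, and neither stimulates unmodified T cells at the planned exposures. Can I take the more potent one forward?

Potency rankings can flip when cells constitutively express a cytokine tethered to its own receptor. Your cytokine is attached to albumin and arrives by injection, so it meets the receptor as a soluble drug, just as in your assay. Go ahead with the potent one. Run a small dose range against vehicle, measure transferred Treg numbers and Foxp3 retention, and watch host T and NK cells for activation. Use the lowest well-tolerated dose that maintains your Tregs selectively throughout the dosing interval.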